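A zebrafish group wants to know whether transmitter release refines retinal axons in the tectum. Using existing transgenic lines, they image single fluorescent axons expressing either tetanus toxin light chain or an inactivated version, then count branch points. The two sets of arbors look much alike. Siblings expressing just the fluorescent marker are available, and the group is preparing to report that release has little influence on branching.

**1. How can such similar counts arise?**

They arise when neither construct affects branching, but also when both move it in the same direction. In flies, the inactivated control IMPTNT-V can slightly change an arbor and may keep some activity. That evidence is thin and may not carry over to fish, so this group must test its own control.

**2. What should the group measure next?**

They should image marker-only siblings alongside both lines. With mean counts R for marker only, I for inactivated and T for active, they need confidence intervals for T − R (the whole change), I − R (the control's contribution) and T − I (what active toxin adds). Their original comparison equals the whole change minus the control's contribution.

**3. Which outcome would justify their report?**

The interval for T − R must exclude any biologically important change. The control counts as neutral only if I − R passes the same test. If both lines depart equally from the siblings, either residual activity or a nonspecific expression effect could be responsible.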